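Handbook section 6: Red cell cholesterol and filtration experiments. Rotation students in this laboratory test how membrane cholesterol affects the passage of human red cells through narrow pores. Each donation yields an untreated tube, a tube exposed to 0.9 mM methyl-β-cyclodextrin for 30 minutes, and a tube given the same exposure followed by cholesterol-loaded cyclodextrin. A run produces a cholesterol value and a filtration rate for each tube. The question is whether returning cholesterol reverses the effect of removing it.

Never approve the third tube on its cholesterol value alone. That value can be normal while the rim's cholesterol-enriched domains are still missing and filtration remains slow. Steps 6 and 7 matter most.

1. **Start with fresh blood.** Domains disappear during cold storage, which would spoil your baseline.
2. **Measure cholesterol in extracts of washed cells.** This establishes that depletion worked and that add-back reached baseline without exceeding it.
3. **Make up mCherry-D4 in medium containing 1 mg/mL albumin, and centrifuge for 10 minutes at 20,000 g.** The spin clears aggregates. This probe binds cholesterol without lysing cells, whereas filipin deforms them at useful signal levels.
4. **Stain and image live cells from every tube.** Use 0.55 µM probe in suspension for 25 minutes at 20 °C, and wash gently. Attach to poly-L-lysine coverslips for four minutes, renew the medium, let the cells spread for four more, and begin confocal imaging immediately. Keep conditions identical, because temperature and spreading change the domains.
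5. **Give a separate attached aliquot 0.75 µM BODIPY-sphingomyelin for 15 minutes.** This marks the central domains, which can return even when rim domains do not.
6. **Count domains on each visible face, keeping rim and centre apart.** Intensity is no substitute, because membranes without domains still bind probe. Confirm locations on unspread cells in uncoated chambers, in case mounting has altered them.
7. **Require content, counts and rim fraction all to match the untreated tube.** Rim fraction is rim count divided by total count. Define tolerances ahead of time from untreated replicates, as there is no validated cutoff. Biconcavity, osmotic resistance and improved calcium can all reassure falsely.
8. **Record partial recovery as partial.** Without rim domains, slow filtration cannot rule out cholesterol or demonstrate nonspecific injury. If haemolysis, volume and shape are normal, use these cells to distinguish amount from arrangement.

This guidance rests on little evidence, obtained at room temperature with one regimen and 1.2 µm filters. Recheck any new regimen by imaging, and expect fewer domains at 37 °C. The probe may influence domain position, and the domains have not been shown to cause deformability.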